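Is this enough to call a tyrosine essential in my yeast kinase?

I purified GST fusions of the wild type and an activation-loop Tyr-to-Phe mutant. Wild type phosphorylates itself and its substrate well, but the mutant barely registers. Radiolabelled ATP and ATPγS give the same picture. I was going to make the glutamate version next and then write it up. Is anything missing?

A rate measured on a fusion belongs to the whole construct, tag included. A conservative mutant can look dead on GST yet work on MBP, while wild type is fine on either. Your two readouts only confirm how the GST construct behaves.

Postpone the glutamate, which can kill activity even where phenylalanine is tolerated. Instead, purify wild type, mutant and a kinase-dead control with both tags in parallel. Cleave some of each and remove the tag, remembering that folding differences may persist. Assay self- and substrate phosphorylation at matched molarity in the linear range. Within each format, compute (mutant − dead) / (wild type − dead) from the rates.

Write "required in vitro" only if that ratio stays near zero throughout. If formats differ by more than independent preps do, report construct dependence and check aggregation, stability and loop phosphorylation.

Evidence for such reversals is thin, and nobody can promise which tag is right. Test biological function by native-promoter rescue of a deletion strain, alongside wild type at comparable protein levels.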